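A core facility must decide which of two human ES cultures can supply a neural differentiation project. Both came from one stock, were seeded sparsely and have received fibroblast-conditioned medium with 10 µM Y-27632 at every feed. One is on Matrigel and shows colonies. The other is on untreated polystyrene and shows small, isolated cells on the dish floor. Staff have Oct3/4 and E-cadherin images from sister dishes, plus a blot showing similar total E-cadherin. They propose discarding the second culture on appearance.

The pattern in each image arises from two kinds of adhesion, between cells and to the dish.

Junctions depend on Rho activating ROCK, which inhibits myosin phosphatase and so keeps myosin II active. Sustained Y-27632 therefore weakens them without necessarily removing E-cadherin or changing cell identity.

Attachment depends on surface and medium together. With 10 µM inhibitor, untreated plastic supports separate, self-renewing cells in conditioned medium, though cells in mTeSR fail to attach. Matrigel retains colonies at that dose. It follows that equally pluripotent cultures could produce both observed patterns, so appearance cannot justify discarding either.

Arrangement and identity thus need separate measures. Let N be the number of Oct3/4-positive cells, and J the number of those with linear E-cadherin at shared borders. Then J/N measures junctions among the apparently undifferentiated cells, which the blot cannot do. A low ratio with widespread Oct3/4 is consistent with dispersed stem cells.

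Keep both cultures while confirming Nanog, three-germ-layer potential and colony formation on inhibitor-free Matrigel. Because evidence for dispersed maintenance is limited, check karyotypes too, and release whichever cultures pass.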